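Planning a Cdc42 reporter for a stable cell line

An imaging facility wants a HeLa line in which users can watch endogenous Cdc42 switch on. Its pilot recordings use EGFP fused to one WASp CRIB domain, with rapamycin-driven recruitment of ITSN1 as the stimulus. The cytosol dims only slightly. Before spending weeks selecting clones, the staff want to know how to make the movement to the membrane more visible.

Weak reporters are commonly strengthened by duplicating the binding domain, but adjoining WASp CRIBs accumulate at the plasma membrane before stimulation, even with a weak promoter. Instead, flank the fluorescent protein with the two domains, or fuse one domain to dimericTomato. These arrangements partly protect the baseline and raise cytosolic depletion from roughly 15% to about 20% and 30%, respectively. The resting accumulation is documented only qualitatively, for one construct, so image each candidate beside free fluorescent protein before stimulation. Reject strong rims, then keep the design that relocates most.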